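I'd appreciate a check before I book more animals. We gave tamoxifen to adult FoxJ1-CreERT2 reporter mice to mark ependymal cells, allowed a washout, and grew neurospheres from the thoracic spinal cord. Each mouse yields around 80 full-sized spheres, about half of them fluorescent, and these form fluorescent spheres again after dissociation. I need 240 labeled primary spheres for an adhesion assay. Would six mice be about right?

Six is the right starting estimate. Ependymal labeling causes trouble in the adult lateral ventricle, where electroporation or FoxJ1 tracing essentially misses the sphere-forming lineage. Your tissue is spinal cord, where FoxJ1-positive cells do form spheres. The full size and successful passage of your labeled spheres agree with that, so keep your current driver.

Use the ordinary calculation, in which mice needed equals labeled spheres wanted divided by (labeled fraction × spheres per mouse). For you, that is 240 / (0.5 × 80) = 6. Since this leaves no margin, repeat it with your lowest yield per animal to decide whether to book one or two more.

Keep the tamoxifen schedule, washout, dissection boundaries and plating density unchanged. Apply the same size threshold to every culture, and record labeled and total counts for each mouse. Passage a few spare positives as routine quality control. Then distribute each animal's labeled spheres across the adhesion conditions, treating the mouse as the biological replicate.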